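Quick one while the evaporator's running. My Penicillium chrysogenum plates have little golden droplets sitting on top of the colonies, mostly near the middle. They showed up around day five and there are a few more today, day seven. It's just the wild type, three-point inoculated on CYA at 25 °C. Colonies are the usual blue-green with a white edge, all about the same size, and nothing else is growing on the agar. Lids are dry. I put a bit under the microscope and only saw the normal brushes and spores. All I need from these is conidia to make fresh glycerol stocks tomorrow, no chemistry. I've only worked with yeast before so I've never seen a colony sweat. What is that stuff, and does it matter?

That's exudate, also called guttation, and it's completely normal. Golden droplets are a classic feature of P. chrysogenum on CYA, especially over the older center of the colony. They're mostly water released by the mycelium, with pigments, proteins and other metabolites dissolved in it. Your plates sound healthy, so go ahead tomorrow.

Harvest from the blue-green areas, skipping the bigger drops if convenient. Unlike yeast, the conidia repel water and become airborne easily, so work in a biosafety cabinet and use sterile 0.05 percent Tween 80. Add 5 to 10 mL per plate, rub gently with a spreader, and filter through sterile Miracloth to remove hyphae. If you flood the whole plate, spinning the spores down and resuspending them removes the exudate. Bring them to 20 percent glycerol and freeze aliquots at −80 °C.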